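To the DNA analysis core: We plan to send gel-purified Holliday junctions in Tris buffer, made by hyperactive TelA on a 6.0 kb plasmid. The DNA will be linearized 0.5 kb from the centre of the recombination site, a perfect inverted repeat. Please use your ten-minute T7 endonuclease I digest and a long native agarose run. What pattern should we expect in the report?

Thank you for the details. Our standard size predictions come from reference molecules built differently from yours. When a cutting rule is carried over to a new substrate, the real fragments can be mislabelled or fall outside the range examined. We would normally look for 11.0, 6.0 and 1.0 kb, each containing two arms. A free 5.5 kb arm could then be mistaken for full-length DNA, while its 0.5 kb partner ran off the gel.

For your type of junction, those free arms should be the main products. Even mild T7 endonuclease I digestion acts as though all four strands were severed. The repeat's symmetry may contribute, but this hasn't been demonstrated, and disrupting it at the centre does not always change the pattern.

Expect a strong 5.5 kb band, a much fainter but equimolar 0.5 kb band, and lesser amounts of the two-arm products. We will image early as well as late. Please send extra junction for an enzyme-free lane, plus unreacted linear plasmid, which we will digest to check that the site alone does not yield arms.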